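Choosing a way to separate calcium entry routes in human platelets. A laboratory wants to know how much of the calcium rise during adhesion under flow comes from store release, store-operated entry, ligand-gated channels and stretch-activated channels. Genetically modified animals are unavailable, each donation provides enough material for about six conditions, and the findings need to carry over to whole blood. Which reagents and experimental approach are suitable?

Use selective inhibitors on dye-loaded platelets returned to autologous blood, imaging single cells as they adhere. Load with Fluo-4 or Cal-520 AM (2 to 5 µM), add back as 1 to 5% of platelets, and perfuse over collagen at 1,000 s⁻¹. Anticoagulate with hirudin or PPACK to preserve calcium, and include apyrase (about 0.3 U/mL) during preparation to protect P2X1.

Run these six conditions in randomised order for at least six donors:

1. Vehicle defines the total response.
2. EGTA in slight excess over calcium, with magnesium and pH maintained, isolates store release, although adhesion may suffer.
3. Synta66 (10 µM) blocks Orai1 store-operated entry more selectively than 2-APB.
4. NF449 (1 µM) blocks ligand-gated P2X1, with prior desensitisation by α,β-methylene ATP as an alternative.
5. GsMTx-4 (2.5 to 5 µM) plus NF449, compared with NF449 alone, estimates stretch-activated entry. GsMTx-4 can partly inhibit P2X1 too, so comparing it alone with vehicle can overstate this route.
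6. All three blockers together, compared with EGTA, reveal unexplained entry.

These are starting concentrations, and plasma binding can raise them considerably. Spend a pilot donation checking block in plasma against thapsigargin with calcium readdition, α,β-methylene ATP and Yoda1, respectively. Test GsMTx-4 against α,β-methylene ATP too. If block is inadequate, use washed platelets with red cells at 40% haematocrit.

Measure integrated signal from each platelet's arrival, and count adherent cells too. Report dependence on each route, because the routes amplify one another and won't sum to 100%. Call the difference between conditions 4 and 5 the P2X1-independent, GsMTx-4-sensitive component, and state whether it is a percentage of the vehicle or NF449 response.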